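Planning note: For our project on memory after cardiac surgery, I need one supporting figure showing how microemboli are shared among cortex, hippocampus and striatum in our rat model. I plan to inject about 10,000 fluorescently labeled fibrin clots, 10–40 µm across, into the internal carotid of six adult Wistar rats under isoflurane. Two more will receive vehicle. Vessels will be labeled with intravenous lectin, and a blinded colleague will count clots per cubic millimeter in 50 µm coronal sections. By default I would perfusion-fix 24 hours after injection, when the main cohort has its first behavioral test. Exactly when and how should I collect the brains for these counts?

The figure is meant to show how emboli are shared among regions. Counting at 24 hours assumes that clots lodge, stay where they lodged, and remain visible, or at least disappear at the same rate everywhere.

Numbers are unlikely to be limiting. If even half the dose reaches a hemisphere of roughly 600 cubic millimeters, the average is about eight clots per cubic millimeter, enough for regional counts across a systematic series of sections. Vehicle animals cover autofluorescence, and blinding covers observer bias.

Persistence is the weak assumption. Small fibrin clots have a large surface relative to their volume and sit against endothelium that releases tissue plasminogen activator. They can shrink, fragment and wash onward within hours. Suppose cortex and striatum receive equal densities, but better collateral flow helps cortex clear 90% while striatum clears 70%. The next day, striatum would appear to have received three times as much. Those figures are illustrative, but a single late count cannot distinguish delivery from clearance. Matching the behavioral test does not help, because a clot that has vanished may already have caused injury.

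Collection should therefore follow soon after lodging, which occurs essentially on first passage. Perfusion adds an avoidable chance of dislodging fresh clots, and intravenous lectin already outlines the vessels without it. Lectin given after embolization, however, may miss blocked segments.

The 24-hour default carries a real risk of undercounting and distorting the regional shares. Give lectin about five minutes before the clots, keep the rats under isoflurane, and decapitate at a fixed five minutes after the injection ends, treating vehicle animals identically. Without perfusing, cut the brains into 3–4 mm coronal slabs and immerse them in cold 4% paraformaldehyde for 24–48 hours in the dark, then cryoprotect and section. Report the counts as initial embolus distribution.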